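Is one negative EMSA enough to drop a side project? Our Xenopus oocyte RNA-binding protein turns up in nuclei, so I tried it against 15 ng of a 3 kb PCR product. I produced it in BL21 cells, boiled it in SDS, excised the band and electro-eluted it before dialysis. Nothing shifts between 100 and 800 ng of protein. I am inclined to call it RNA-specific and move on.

Your protein may still be loaded with BL21 RNA, which can follow it through all those steps and block DNA binding. Rerun the titration with RNase-pretreated and mock-treated aliquots of equal age. Add RNase-plus-DNA lanes, as the enzyme itself can retard DNA, and run each aliquot alone to expose co-purified DNA. Trust another blank only after showing that the treated protein remains in solution and its RNA has gone. Should digestion leave RNA or produce a precipitate, try anion exchange or on-column urea washes followed by refolding. RNase won't fix misfolding, however.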